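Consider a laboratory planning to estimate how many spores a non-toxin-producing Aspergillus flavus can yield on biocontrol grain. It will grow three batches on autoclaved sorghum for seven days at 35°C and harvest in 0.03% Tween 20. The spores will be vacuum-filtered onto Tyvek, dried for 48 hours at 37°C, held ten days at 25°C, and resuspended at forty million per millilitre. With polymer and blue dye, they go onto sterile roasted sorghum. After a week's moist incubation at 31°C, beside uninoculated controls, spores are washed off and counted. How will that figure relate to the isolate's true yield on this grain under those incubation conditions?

If I imagine this figure coming out wrong while the uninoculated grain stays clean, I first suspect the spores' history. Those controls reveal contamination, but they cannot show whether drying, storage and rewetting killed the inoculum, and a count of forty million per millilitre includes dead spores.

How much death would matter? Assuming roughly ten millilitres of suspension per kilogram, each grain receives around ten thousand spores. Even a 90% loss leaves about a thousand to colonise one small grain. After a week at 31°C, yield should depend mainly on nutrients, moisture and surface area, with a smaller inoculum causing only a short delay. I would need a nearly complete kill to change that, and A. flavus conidia are adapted to dry survival. Two days at 37°C and ten at 25°C are mild treatment.

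Could the applied spores inflate the final count? They amount to a few hundred thousand per gram, against a rough expected yield of hundreds of millions to billions, so they are negligible.

That leaves the final wash, which the controls also cannot check. Hydrophobic conidia cling and clump, so plain water could undercount them considerably. But the laboratory already harvests with Tween, and the same wetting agent with vigorous shaking should recover most of them. Counting a second wash would show the remainder.

I expect the figure to be a fair estimate of the isolate's true yield under these conditions, perhaps slightly low from incomplete washing. The drying and holding steps should not appreciably depress it.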